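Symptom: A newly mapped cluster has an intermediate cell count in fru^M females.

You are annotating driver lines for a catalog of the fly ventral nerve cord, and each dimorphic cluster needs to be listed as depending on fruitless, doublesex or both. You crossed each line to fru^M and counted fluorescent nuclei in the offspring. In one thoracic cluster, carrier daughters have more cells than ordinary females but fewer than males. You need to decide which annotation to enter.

Possible cause: The daughters inherited a wild-type fru allele from the driver line. In the brain's Tk-GAL4 neurons, fru^M/+ gives partial masculinization, whereas fru^M over the fru^4-40 deficiency gives the entire male set. Each has one copy that makes FruM, so an intermediate count does not establish a need for a second gene. This is known for only one neuronal class, and you must test it in yours.

Remedy: Leave the annotation open. Introduce fru^4-40 into the labeling stock and generate fru^M/fru^4-40 females. Count them alongside separate groups of fru^M/+ females, females without fru^M, and +/+, +/fru^4-40 and fru^M/fru^4-40 males. Confirm identity with FruM staining and a membrane label, note dim cells, and compare genotypes by ANOVA and Tukey's test. Also inspect the stock for fru^FLP, a hypomorph that can stand in for neither wild type nor the deficiency.

Interpretation: If the deficiency restores male counts, the allele combination explains the gap. If the gap remains, test doublesex directly. Populations that need it, such as P1, are not masculinized even over the deficiency.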